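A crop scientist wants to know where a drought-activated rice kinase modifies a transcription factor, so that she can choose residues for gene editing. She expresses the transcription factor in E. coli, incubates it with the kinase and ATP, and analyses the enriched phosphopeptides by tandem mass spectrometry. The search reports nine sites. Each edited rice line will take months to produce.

1. Most people would first keep the best-scoring sites. Why is that insufficient?

Scores cannot reveal a phosphate's source, and bacterially made protein can yield sites without added kinase.

2. Would one kinase-free sample settle it?

No. Background appears intermittently. Its extent also varies between laboratories, so she must check her own preparation repeatedly.

3. Which residues should she choose?

She should run the same batch with ATP, with and without kinase, at least in triplicate, through identical digestion, enrichment and measurement. She should choose sites whose normalised peak areas reproducibly exceed the controls.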